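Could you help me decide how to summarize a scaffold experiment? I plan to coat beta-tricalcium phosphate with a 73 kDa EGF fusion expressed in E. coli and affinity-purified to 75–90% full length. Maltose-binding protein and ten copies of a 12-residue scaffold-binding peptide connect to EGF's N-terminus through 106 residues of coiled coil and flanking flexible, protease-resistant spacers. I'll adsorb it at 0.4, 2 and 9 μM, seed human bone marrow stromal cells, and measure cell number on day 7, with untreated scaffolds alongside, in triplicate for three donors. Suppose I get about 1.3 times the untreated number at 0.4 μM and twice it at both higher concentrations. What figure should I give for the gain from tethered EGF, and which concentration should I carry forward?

EGF is only about 6 kDa of your 73 kDa protein, so it is reasonable to ask whether the rest could obstruct it or impair its folding. The design makes serious obstruction unlikely. EGF is a compact domain that generally tolerates N-terminal fusions, and the 106-residue linker gives it room to reach a receptor away from the maltose-binding protein and the mineral. Any loss of activity would also push your result toward no effect, so it could not create a doubling. If some molecules were inactive, you would mainly need more protein to get the same response, and your titration already allows for that. Potency relative to native EGF would matter for a molecule-for-molecule comparison, but you are measuring what this coating achieves.

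The dose response levels off between 2 and 9 μM. Using 4.5 times as much protein adds no cells, whether because the surface or the cellular response is saturated, while 0.4 μM gives only about 30% of the full increase. Averaging all three concentrations would therefore understate the gain at a working dose. The 75–90% purity changes the concentration of full-length protein by at most a quarter, which is small beside your dose steps.

For the summary, divide each donor's mean coated value by that donor's untreated mean. Show the three ratios with their geometric mean and range, treating donors as the biological replicates (n = 3). Express the effect as cell number, since a twofold difference on day 7 does not mean that the cells divided twice as fast.

Report that the tethered EGF fusion gave about twice the day-7 cell number of untreated scaffolds, an increase of roughly 100%, at both 2 and 9 μM. Carry forward 2 μM, the lowest concentration tested that gives the full effect.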